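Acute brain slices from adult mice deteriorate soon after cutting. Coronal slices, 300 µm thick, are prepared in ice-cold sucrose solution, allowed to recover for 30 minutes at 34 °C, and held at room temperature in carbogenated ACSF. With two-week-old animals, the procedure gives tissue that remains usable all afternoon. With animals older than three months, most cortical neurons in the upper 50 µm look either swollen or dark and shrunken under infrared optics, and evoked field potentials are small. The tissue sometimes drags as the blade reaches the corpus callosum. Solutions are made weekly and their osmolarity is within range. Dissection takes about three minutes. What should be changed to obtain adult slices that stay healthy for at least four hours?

Switch to NMDG protective recovery with transcardial perfusion. Adult neurons tolerate ischaemia and sodium loading poorly, which best explains the age dependence. Blade drag probably adds mechanical damage.

1. Make the cutting solution fresh, using (in mM) 92 NMDG, 2.5 KCl, 1.25 NaH2PO4, 30 NaHCO3, 20 HEPES, 25 glucose, 2 thiourea, 5 sodium ascorbate, 3 sodium pyruvate, 0.5 CaCl2 and 10 MgSO4. Titrate with HCl before adding the divalents, aiming for pH 7.3 to 7.4 under carbogen and 300 to 310 mOsm.

2. Under deep anaesthesia, perfuse with 20 to 25 mL of this solution, chilled and carbogenated. Aim to remove the brain within a minute of decapitation.

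3. Cut in the same solution with a new blade, advancing at about 0.05 mm/s with 1 mm amplitude, because myelinated tissue resists cutting. Check vertical vibration, support the block with agar, and orient it so that the cortex of interest is cut before the callosum.

4. Recover slices in NMDG solution at 32 to 34 °C for 10 to 12 minutes. Use a timer, since overexposure impairs function.

5. Hold at room temperature for at least an hour before recording. Use the same recipe with 92 mM NaCl replacing NMDG and 2 mM each of calcium and magnesium, adjusting pH with NaOH. Keep bubbles off the slices.

6. Record in normal ACSF at 3 to 4 mL/min, allowing ten minutes for washout.

Judge the result 50 to 100 µm deep at one and four hours, since even good slices have some surface damage. Immediate damage with ridges or tears points to the slicer, whereas uniform swelling suggests slow dissection or poor recovery. Slices that start well and then fade suggest poor oxygenation or a contaminated holding chamber.

If neurons look healthy but fields stay small, shorten the NMDG exposure or reintroduce sodium gradually during warm recovery. For plasticity experiments, sucrose perfusion followed by HEPES holding is a good alternative.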